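If you bought hamster cells that cannot make heparan sulfate, a surface sugar, you'd assume you had a negative control. But cells that make it can be present, from a source nobody has established, and dominate within weeks. Your control then binds proteins just as normal cells do. Simply growing a defective population can replace it with cells that lack the defect.

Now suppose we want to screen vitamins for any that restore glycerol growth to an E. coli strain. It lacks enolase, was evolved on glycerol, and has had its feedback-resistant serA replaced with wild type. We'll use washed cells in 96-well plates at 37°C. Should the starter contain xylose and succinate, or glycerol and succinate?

Again we are expanding cells whose usefulness lies in a defect, and anything that overcomes it and grows faster will spread. With glycerol available, new serA mutants could take over as the sugar-making cells do. Wells would turn cloudy, and we'd credit whichever vitamin happened to be there.

Here we can act on the likely pressure. Take xylose, since a glycerol starter probably breeds up suppressors despite the succinate. That xylose works is a fact about this strain, and we couldn't have deduced it. Use 40 mM succinate, try 5 to 10 mM xylose, and start from several separate colonies. Vitamin-free glycerol wells should stay flat for five days. Repeat each hit from an independent starter, and sequence its serA.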